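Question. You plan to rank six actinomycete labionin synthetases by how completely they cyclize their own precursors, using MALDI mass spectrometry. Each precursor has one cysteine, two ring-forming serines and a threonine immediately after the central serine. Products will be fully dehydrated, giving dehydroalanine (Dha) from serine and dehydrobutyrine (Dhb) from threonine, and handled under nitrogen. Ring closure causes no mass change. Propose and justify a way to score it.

Model answer. Air oxidation of cysteine is the familiar concern, but handling under nitrogen guards against it.

A change that is invisible by mass invites a chemical probe for whatever it consumes. However, these rings also enclose a second group of the same chemical class as one being consumed. Constraining a group can alter its reactivity, so a probe that ignores it in the starting material may attack it in the product.

The tempting probe is β-mercaptoethanol (βME), which labels leftover Dha. If it also labels Dhb in the finished ring, product will be counted as intermediate, and an efficient enzyme could rank last.

There is good reason to suspect this. In one scaffold, Dhb directly after the central labionin residue is strongly activated, probably by local distortion, despite the adjacent quaternary carbon. Treatment that leaves linear Dhb untouched converts over 70% in five hours. Whether these six products respond alike has to be measured.

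I would therefore score cyclization by loss of iodoacetamide labelling (+57.02 Da), supported by suppressed fragmentation within the ring. Because lanthionine also consumes cysteine, I would confirm labionin by hydrolysis, derivatization and LC-MS. Any βME test would come afterwards, using 10 µM peptide and 10 mM βME in 20 mM Tris, pH 8.0, at 37 °C. On a verified product, a single +78.01 Da adduct growing between one and five hours would not count against the enzyme.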